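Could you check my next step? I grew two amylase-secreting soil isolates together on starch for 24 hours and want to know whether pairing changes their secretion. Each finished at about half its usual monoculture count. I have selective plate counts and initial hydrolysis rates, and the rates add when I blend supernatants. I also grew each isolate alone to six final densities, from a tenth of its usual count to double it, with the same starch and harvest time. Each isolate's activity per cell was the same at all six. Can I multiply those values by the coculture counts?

Yes, go ahead. That calculation misleads when accumulated enzyme levels off as a population grows, because output per cell then changes with density even without a partner. Your isolates kept a constant output per cell over a range that includes both their monoculture and coculture counts, so proportional scaling is justified.

Multiply each isolate's activity per cell by its coculture count and add the two products. Subtract that total from the observed rate, carrying through the counting and assay errors. A difference beyond that uncertainty is an apparent change in secretion.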